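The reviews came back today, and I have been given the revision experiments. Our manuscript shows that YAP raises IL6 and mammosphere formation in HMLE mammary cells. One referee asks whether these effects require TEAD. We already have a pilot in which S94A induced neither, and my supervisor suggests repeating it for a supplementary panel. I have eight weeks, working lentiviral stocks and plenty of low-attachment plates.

I should deplete TEAD in cells expressing wild-type YAP and build our reply around that. Repeating S94A won't answer the referee, because it also compromises SRF association. It can eliminate these very responses even where TEAD knockdown strengthens them.

After checking paralog expression, I'll introduce stable shRNA, probably against TEAD1, TEAD3 and TEAD4 together. The essential four groups are vector and YAP, each with control or TEAD shRNA. Two more with SRF shRNA will check a mechanism whose support is still sparse. I need healthy cultures and falling CYR61 and ANKRD1 before trusting the TEAD groups. CTGF is ambiguous here.

For IL6 and spheres separately, I'll divide YAP's increment over vector after knockdown by its increment with control shRNA, and show the raw baselines. Roughly zero supports a requirement. Roughly one or above weighs against it, though some TEAD will remain. A middling value leaves partial dependence and incomplete knockdown open.

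I'll start cloning shRNA-resistant TEAD now for the specificity control, including variants that cannot bind DNA or YAP.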